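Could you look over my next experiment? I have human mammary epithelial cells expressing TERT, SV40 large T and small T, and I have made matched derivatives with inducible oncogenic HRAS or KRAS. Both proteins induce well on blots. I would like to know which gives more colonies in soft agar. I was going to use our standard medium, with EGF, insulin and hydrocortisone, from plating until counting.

Colony counts in engineered mammary cells can depend on the medium, because steady EGF, insulin and hydrocortisone can permit growth that intact p53 would otherwise restrain. When the aim is to detect an effect of p53 loss, withholding them for the first three days can expose it. Your cells, however, all express large T, which inactivates p53. There is no p53 restraint to uncover, so keep your standard medium.

Expand both derivatives without inducer. Seed equal numbers of viable single cells in 0.35% agar over a 0.6% base, with complete medium and inducer in both layers and the overlay. Give each derivative its own uninduced wells to measure growth without RAS induction.

Replace the overlay every two to three days, keeping volumes equal and the inducer fresh. At roughly three weeks, count colonies above a size cutoff chosen beforehand. Repeat with independent cultures and compare the increase over uninduced wells. Check that HRAS and KRAS reach comparable levels, since unequal expression could otherwise pass for a difference between the isoforms.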